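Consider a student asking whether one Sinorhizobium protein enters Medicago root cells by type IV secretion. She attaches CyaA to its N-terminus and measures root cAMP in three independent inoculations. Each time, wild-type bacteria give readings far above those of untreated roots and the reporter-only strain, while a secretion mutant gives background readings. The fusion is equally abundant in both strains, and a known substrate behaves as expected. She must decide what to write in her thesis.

The customary approach tests a single fusion that leaves the C-terminus free, and its flaw is that it can miss real substrates. Despite the usual C-terminal position of type IV signals, some proteins are delivered efficiently only with CyaA at that end. Neither good expression nor the behaviour of a protein with the same domain rules this out. Unknown candidates are therefore screened in both orientations, and a lone negative is inconclusive.

This student, however, has a positive. Her fusion reproducibly raises cAMP, and the rise disappears without the secretion system although the protein is still made. Reporter placement has evidently allowed delivery. A failure of the reverse fusion would not overturn that finding, so she has no need to build it.

She should plot the independent inoculations for wild type and mutant beside her controls, show the expression data, and state the orientation and sampling time. She can then write that the results support secretion-dependent translocation. Locating the signal is a separate experiment, for which her present construct is a suitable starting point.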